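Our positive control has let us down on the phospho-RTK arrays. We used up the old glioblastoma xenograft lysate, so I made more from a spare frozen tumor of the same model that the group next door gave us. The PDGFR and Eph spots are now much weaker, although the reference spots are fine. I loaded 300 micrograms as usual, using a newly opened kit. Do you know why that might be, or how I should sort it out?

My best bet is the replacement tumor. Phosphotyrosine can fall within minutes if tissue sits before freezing, and a spare tumor may have been drug treated or necrotic. Ask next door about its treatment, size, time to freezing and any thaws. Include dosing that ended well before harvest, since a long course of dasatinib, which inhibits PDGFR and Eph receptors, may leave its targets less phosphorylated one to three weeks later.

The other candidates are your lysis and, less likely, the kit. The reference spots show that detection works, but don't test the capture antibodies.

1. Blot the lysate for total and phospho-PDGFR, plus general phosphotyrosine, beside any sample that recently worked. Low total receptor suggests different expression, necrosis or poor extraction. Normal receptor with little phosphorylation suggests treatment or handling.
2. If the blot is weak, re-extract a piece of tumor rim. Pulverize it frozen and add cold kit lysis buffer with fresh protease inhibitors and 1 mM activated orthovanadate. If it stays weak, replace the tumor, as loading more rarely helps much.
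3. If the blot is strong, run your previously successful sample on the new kit with freshly diluted detection antibody, and request a replacement if that fails.

For a dependable control, pool several untreated, immediately frozen tumors and store single-use aliquots at -80°C, testing each batch against the last. Meanwhile, serum-starved human fibroblasts given 50 ng/mL PDGF-BB for 5 to 10 minutes will cover PDGFR.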